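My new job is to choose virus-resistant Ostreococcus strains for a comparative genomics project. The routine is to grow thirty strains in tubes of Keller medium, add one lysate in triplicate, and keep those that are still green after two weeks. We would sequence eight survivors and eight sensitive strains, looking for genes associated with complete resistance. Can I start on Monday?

These groups would be defined by failure to respond in one assay. Such a group can include members that would respond if tested differently, and every later analysis inherits the mixture. Some of my eight survivors could therefore be lysable, blurring any genetic association after we have paid for the sequencing.

I need to add plates first. Ostreococcus that shows no lysis in liquid can still clear in soft agarose, for no established reason. Plates alone won't do either, since they occasionally miss a liquid positive.

I'll split each of the thirty starters between tubes and 0.15% agarose, give each lawn two 3 µl spots of the same lysate, and score them on day seven. Strains that reproducibly disagree will form a third, assay-dependent group. Only double negatives will be candidates for resistance, and the sample sheet will carry both scores.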